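Can one answer mean two different things? In picture memory tests, people reject a near-copy as "new" either because they notice the alteration or because they fail to recall the original. Counting every rejection as discrimination favours poorly recalled pictures, so researchers add a "similar" option. Any score reachable by two routes can mislead about which was taken.

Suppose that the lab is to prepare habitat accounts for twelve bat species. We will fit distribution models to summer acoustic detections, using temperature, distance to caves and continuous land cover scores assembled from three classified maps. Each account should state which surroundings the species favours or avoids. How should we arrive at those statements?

A middling score here also has two routes, and assuming the wrong one gives a false explanation. Partial cover corresponds to noticing the alteration, and disagreement among maps to failed recall. Bats recorded in poorly classified terrain could thus seem to avoid most classes and be labelled edge foragers. Some bats really are, so this needs testing. We cannot offer finished maps an extra response option, and must find outside evidence instead.

Because these values mix cover with agreement, proceed as follows.

1. Tabulate response directions for all twelve species, looking for contrasting classes that decline while none rises.
2. Exclude open water and calculate each pixel's maximum over all land classes.
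3. Map that maximum beside suitability, and compare detections with background points, without a fixed cutoff.
4. Where suitable sites have low maxima, describe their cover as uncertain, and obtain field data or independent, finer imagery before stating any preference.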